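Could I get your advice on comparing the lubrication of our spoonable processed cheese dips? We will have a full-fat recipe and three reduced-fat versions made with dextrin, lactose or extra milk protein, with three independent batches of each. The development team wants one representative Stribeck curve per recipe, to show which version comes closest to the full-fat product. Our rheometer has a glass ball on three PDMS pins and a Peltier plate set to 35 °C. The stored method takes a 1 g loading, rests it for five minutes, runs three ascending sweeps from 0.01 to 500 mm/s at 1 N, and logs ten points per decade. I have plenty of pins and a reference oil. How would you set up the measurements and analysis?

Your stored method is a reasonable starting point, but its three sweeps may not be measuring the same material. A reference oil flows back into the contact and is essentially unchanged by shearing. A spoonable dip can be broken down or pushed aside at 500 mm/s, leaving the next sweep to run on whatever film remains. The full-fat recipe may leave released fat, while the others leave mostly protein or carbohydrate. Averaging the sweeps, or routinely discarding the first, could then rank the residues instead of the dips. I think some such drift is likely, though I cannot predict whether it will change the order, and a repeatable oil curve would not exclude it.

The pins carry history too. PDMS takes up some fat and holds protein, so a reduced-fat dip could benefit from the preceding sample. Any lactose crystals might also scratch it, although nothing you describe establishes that they are present. Fresh pins deal with carryover from either cause.

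I am less concerned about temperature, since five minutes should be adequate for 1 g on a Peltier plate. Drying should be modest early on and would mainly affect the later sweeps. Ten points per decade is plenty, although the slowest points may reflect the pins flexing before they slide and should not decide the ranking.

Keep the stored settings, but use new pins for every loading and analyse the sweeps separately. Take the first sweep as the representative one, because it starts closest to the product as eaten, and average it across the three batches with their spread shown. Rank the recipes by root-mean-square difference in log friction from full-fat over the speeds where sliding is steady, calling a tie where batch variation covers the gap. If sweeps two and three give a different winner, tell the team that the match depends on how long the dip is worked.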